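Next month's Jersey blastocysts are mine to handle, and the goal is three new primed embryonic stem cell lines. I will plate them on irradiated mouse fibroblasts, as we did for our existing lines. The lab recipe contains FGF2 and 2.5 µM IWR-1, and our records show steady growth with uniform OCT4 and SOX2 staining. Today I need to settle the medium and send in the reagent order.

I would question IWR-1 if established cells were moving to vitronectin with FGF2 and Activin A. There they can hold both markers without it for at least four passages unless WNT is activated, probably because the feeders were the WNT source. Labs disagree on this, so I would check by crossing withdrawal with a CHIR99021 challenge.

But these embryos are going onto mouse feeders, exactly where the inhibitor is needed. I will order the usual reagents, include 2.5 µM IWR-1 throughout, and stain the new lines as normal.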